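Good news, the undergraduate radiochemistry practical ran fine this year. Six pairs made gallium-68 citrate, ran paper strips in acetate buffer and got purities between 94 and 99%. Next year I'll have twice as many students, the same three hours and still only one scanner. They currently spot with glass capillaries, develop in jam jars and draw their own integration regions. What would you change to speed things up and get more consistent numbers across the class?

I'd take the scanner out of the main workflow, since twelve pairs at five minutes each is an hour's queue. Have students cut their strips and count the pieces in a well counter, or at a fixed distance from a contamination monitor. Scan one demonstration strip to show the profile. If the scanner is your only suitable detector, stagger the starts and use one-minute scans with preset regions.

For consistency, fixed regions or a fixed cut will probably help most. Hand out strips with the origin and front already pencilled, and replace the capillaries with 2 µL pipettes. The jam jars are fine, with lids on and a measured volume of buffer that sits below the spot. Students should subtract background and count both pieces back to back, as gallium-68 loses about 1% a minute.

On paper in acetate, part of the free gallium can run with the product, so this year's 94 to 99% may be flattering. This varies between labs, so before fixing the cut, run generator eluate and a preparation with water in place of citrate, at the product's pH. If either reaches the product region, swap the paper for iTLC-SG, where free gallium should stay near the origin in acetate, and repeat the check. It also develops faster. The fallback is iTLC-SG in 9:1 methanol and glacial acetic acid, though that needs ventilation. Giving one pair the blank on the day lets everyone see what failed labelling looks like.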